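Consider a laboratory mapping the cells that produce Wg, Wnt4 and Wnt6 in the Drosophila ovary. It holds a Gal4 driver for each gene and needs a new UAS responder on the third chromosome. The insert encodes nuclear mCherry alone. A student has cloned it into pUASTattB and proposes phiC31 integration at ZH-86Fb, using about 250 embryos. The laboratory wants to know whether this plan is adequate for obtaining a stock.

Transgenic lines arise when a plasmid integrates in the germline of an injected embryo and that animal survives to reproduce. Recovery therefore depends partly on whether the encoded product harms its host. Untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in pUASTattB can cause death even without Gal4, probably through basal hsp70 transcription. Greater numbers, lower DNA doses and cooling may not help, so an insulated backbone is specified at the outset for those ligands. Outcomes vary among laboratories, with Wg sometimes giving functional lines in the standard vector, and survival should be checked for each construct.

In the present case, the insert encodes only nuclear mCherry. The Wnt genes determine where the drivers will later act, but the injected plasmid makes no ligand. A trace of fluorescent protein is ordinarily harmless, so pUASTattB is appropriate and the work proceeds as proposed.

1. Sequence the insert and its junctions, and prepare clean plasmid at the concentration the injection facility requests.

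2. Inject the planned batch into the posterior of early embryos carrying the landing site and a germline source of integrase.

3. Rear them under normal conditions, noting how many hatch, pupate and become fertile adults. If hatching is poor, examine injection technique and DNA quality.

4. Cross the surviving adults individually to white-eyed flies, and screen the offspring for the vector's eye colour marker. If survival is normal but no founder appears, inject another batch.

5. Confirm integration by PCR, cross out the integrase and establish a balanced or homozygous stock.

6. Image ovaries without a driver to establish background fluorescence, allowing for any red marker carried by the landing site. Then cross to each Gal4 line and map the labelled nuclei.

The student can submit the plasmid already in hand.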